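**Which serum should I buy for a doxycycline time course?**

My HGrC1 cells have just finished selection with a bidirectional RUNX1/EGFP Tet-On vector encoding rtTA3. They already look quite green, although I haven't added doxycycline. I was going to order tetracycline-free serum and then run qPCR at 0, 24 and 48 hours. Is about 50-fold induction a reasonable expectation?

**Best answer:** Expect something much closer to one-fold, whichever serum you buy. HGrC1 still expresses tTA from its Tet-Off immortalization. This activator turns on your promoter when doxycycline is absent, so cleaner serum leaves it fully active. With the drug present, rtTA3 takes its place.

Continuous expression has been seen in this line, although the small drug response is a mechanistic prediction. Run your time course with untreated partners to check it. Take ΔCt as transgene Ct minus reference Ct and calculate 2^(untreated ΔCt − treated ΔCt). Read the untreated ΔCt itself as well, since lots of transcript with a ratio around one suggests that RUNX1 was on all along.

To confirm the cause, look for doxycycline-suppressed signal from an rtTA-free Tet reporter in parental cells. Track their growth too, because the drug may silence immortalizing genes.

If steady overexpression answers your question, compare several clones with EGFP-only controls selected the same way. If you need a defined start, change to cumate, transient transfection or a tTA-negative line.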